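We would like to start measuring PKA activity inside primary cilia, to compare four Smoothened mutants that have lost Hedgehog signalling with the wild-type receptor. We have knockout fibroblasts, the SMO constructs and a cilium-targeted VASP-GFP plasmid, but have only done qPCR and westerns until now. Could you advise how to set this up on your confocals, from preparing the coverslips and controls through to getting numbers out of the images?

Start with wild type and empty vector, ideally in stable, low-expressing reporter lines. Grow them to confluence on coated #1.5 coverslips, then give 0.5% serum for 24 hours with or without 100 nM SAG. Pilot a 15-minute forskolin pulse, titrating from 100 nM to an intermediate response, and include an H89 control.

Fix in 4% paraformaldehyde for 10 minutes and stain for phospho-VASP (Ser157), ARL13B and, on parallel coverslips, SMO to check that ciliary levels match. Take sequential stacks at 63x oil and 0.3 µm steps, with fixed, unsaturated settings.

In Fiji, mask cilia on ARL13B in sum projections, subtract each channel's local background and divide phospho-VASP by GFP. Score 50 cilia per condition blind, comparing means from three experiments.

Run Gli1 qPCR alongside, because signalling-dead mutants such as W622A/R632A/R633A can still suppress the reporter. A635S is a better control for impaired suppression, though it may not reach knockout levels. This may vary between systems, so check it in your cells.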